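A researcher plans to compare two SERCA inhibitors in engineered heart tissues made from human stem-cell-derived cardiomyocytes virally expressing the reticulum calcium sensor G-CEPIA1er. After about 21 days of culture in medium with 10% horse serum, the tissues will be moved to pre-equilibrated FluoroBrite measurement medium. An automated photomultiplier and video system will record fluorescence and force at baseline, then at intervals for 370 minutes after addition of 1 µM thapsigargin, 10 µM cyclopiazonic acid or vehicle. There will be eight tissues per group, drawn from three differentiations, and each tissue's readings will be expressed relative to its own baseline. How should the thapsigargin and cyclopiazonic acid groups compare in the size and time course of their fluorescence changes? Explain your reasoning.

The recording lasts over six hours, long enough for bleaching, solvent exposure or the change of medium to lower fluorescence and force. Normalising to baseline does not remove such drift. However, the vehicle tissues share the medium, illumination and timing, so drift will appear in their traces too. With eight tissues per group across three differentiations, comparison with time-matched vehicle should readily separate it from substantial store depletion.

G-CEPIA1er is brighter when reticulum calcium is high. Inhibiting SERCA prevents reuptake while release and leak continue, so both drugs should lower diastolic fluorescence relative to vehicle. The dips accompanying each beat should also shrink as less calcium is available for release.

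Cyclopiazonic acid is a reversible inhibitor supplied at ten times the concentration, and it should equilibrate through the tissue relatively quickly. Its effect should appear earlier, roughly within tens of minutes, and then level off, possibly with some pumping remaining at 10 µM. Thapsigargin is far more potent but very lipophilic, so binding to membranes and outer cell layers slows its penetration. Because its inhibition is essentially irreversible, the effect should accumulate, plausibly over hours.

The expected pattern is therefore an earlier fall and plateau with cyclopiazonic acid, and a slower, progressive fall with thapsigargin that ends at a similar or lower level. Neither signal should reach zero, because the calcium-free sensor and the tissue retain some fluorescence.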